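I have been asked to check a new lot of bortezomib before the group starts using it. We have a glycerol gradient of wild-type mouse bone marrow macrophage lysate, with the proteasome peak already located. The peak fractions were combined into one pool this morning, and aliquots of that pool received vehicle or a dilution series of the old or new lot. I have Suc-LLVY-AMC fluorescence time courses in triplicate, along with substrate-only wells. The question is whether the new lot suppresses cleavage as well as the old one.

Can I take the fluorescence at face value? I would hesitate if I were using it to decide whether macrophages had lost PA28 or LMP7. The gradient peak can survive PA28 loss almost intact, while LMP7 loss has been linked to lower, similar and higher cleavage, for unknown reasons. With findings so mixed between labs, that job would need blots for both proteins and a check with knockouts in my own preparation.

Here, though, every well came from one pool, and the drug went in after fractionation. All the aliquots therefore hold the same amounts of PA28, LMP7 and cores. Cleavage is itself the thing I want to measure, so the ordinary analysis will do.

I will fit the linear part of each trace, subtract the substrate-only slope, and divide by the corrected vehicle slope. Then I will plot remaining activity against log concentration and fit an IC50 for each lot, making sure that solvent levels and preincubation times match. If the curves agree within replicate scatter, I will release the new lot.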